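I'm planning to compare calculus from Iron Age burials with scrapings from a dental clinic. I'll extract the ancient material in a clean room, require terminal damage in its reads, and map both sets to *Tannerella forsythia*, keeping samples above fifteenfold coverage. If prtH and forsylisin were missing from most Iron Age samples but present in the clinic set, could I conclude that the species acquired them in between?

**Best answer**

People will ask about modern contamination, but your clean room and damage requirement address that.

My concern is that you'd be treating everything recovered under one label as interchangeable. If that material has distinct parts, and your groups draw on them unequally, you get a difference without any part having changed. Plasma on glass-fiber blood strips looks uniform too, yet for unknown reasons it yields more protein beside the red cells, so moving the cut changes the answer.

Your mapped reads can likewise come from more than one species. If the burials favour one without these genes, you'll underestimate their ancient frequency in *T. forsythia* and infer an acquisition that never occurred.

So no, you couldn't. Ancient calculus often contains *Candidatus* Tannerella abscondita, a sister species that maps well to *T. forsythia* and lacks both genes. Genuine *T. forsythia* carries them in ancient as well as modern samples.

Assemble each sample de novo, and keep bins with at least 50% completeness and under 10% contamination. Cluster these with isolate and metagenomic genomes from the whole genus at 95% average nucleotide identity. Then pick references and compare periods species by species, confirming absences by read mapping, because forsylisin assembles unreliably.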